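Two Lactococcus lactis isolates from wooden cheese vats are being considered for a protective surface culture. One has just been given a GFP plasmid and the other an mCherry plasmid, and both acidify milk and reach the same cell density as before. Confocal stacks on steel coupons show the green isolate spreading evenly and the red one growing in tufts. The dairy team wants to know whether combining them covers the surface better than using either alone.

Each channel shows an isolate that grew while carrying a plasmid. For a feature such as coverage, we can therefore write:

observed coverage = parent's coverage + effect of that construct in that isolate.

One labeled strain gives one measurement with two unknowns. Acidification and cell density supply neither, because they contain no spatial information. Nor can the construct effect be borrowed from the other isolate. In Streptococcus mutans, an mCherry construct can aggregate one isolate and leave another as it was. That evidence is sparse and does not establish the effect in lactococci, so it must be measured here.

Give each isolate each plasmid, and grow all four strains and both parents separately on steel. Using a common, spectrally distinct counterstain, image five sites per coupon in three independent experiments. Subtract the parent's coverage, tuft size and thickness from each derivative's, and reject strains whose differences consistently exceed replicate variation.

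Mix a passing green strain with a passing red partner, and compare each with itself alone. Use both assignments if all four pass, or another reporter or vector if no pair does.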